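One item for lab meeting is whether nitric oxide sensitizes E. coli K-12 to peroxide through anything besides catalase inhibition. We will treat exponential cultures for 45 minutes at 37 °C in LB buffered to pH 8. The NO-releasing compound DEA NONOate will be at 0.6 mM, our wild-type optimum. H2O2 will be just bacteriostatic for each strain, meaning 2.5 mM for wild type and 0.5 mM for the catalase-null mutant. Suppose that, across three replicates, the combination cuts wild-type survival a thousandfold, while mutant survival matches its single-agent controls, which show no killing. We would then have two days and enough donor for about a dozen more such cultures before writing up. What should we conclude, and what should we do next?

The simple reading is that removing catalase removes NO's only target. Before accepting it, consider whether the mutant had a fair chance to reveal another one.

Inactive donor is unlikely, because the same treatment in the same buffered medium kills wild type. Too little peroxide is possible, but 0.5 mM already arrests the mutant and should persist without catalase, and it is enough to support iron-dependent DNA damage. Matching the strains by bacteriostasis was reasonable.

However, you lowered peroxide fivefold while keeping the donor at its wild-type optimum. The donor-to-peroxide ratio therefore rose from 0.24 to 1.2. That would be harmless if more NO always meant more killing, but its known chemistry runs both ways. By blocking respiration, NO can increase the reducing power available to recycle iron for the Fenton reaction. By binding ferrous iron, it can also compete with peroxide and suppress that reaction. If your optimum is a true peak, that already hints at protection from excess NO. The mutant could thus be receiving a protective dose that conceals a second sensitizing mechanism.

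More replicates at 0.6 mM would not resolve this. Raising peroxide to 2.5 mM would restore the ratio but probably kill the mutant by itself. Lowering the donor to 0.12 mM restores it while preserving your bacteriostatic baseline, and uses little stock.

I would spend the two days testing the mutant at 0.5 mM peroxide with 0, 0.03, 0.06, 0.12 and 0.25 mM donor, each with a matching culture without peroxide, in three replicates. That consumes less than five of your twelve cultures' worth of donor. Killing by the combination at any dose where neither agent kills alone would demonstrate sensitization independent of catalase. A flat series would make catalase inhibition a much stronger explanation under these conditions.

I think killing at a lower dose is more likely than not, though it remains a prediction. For now, conclude only that 0.6 mM fails to sensitize the mutant, and titrate downward before writing up.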